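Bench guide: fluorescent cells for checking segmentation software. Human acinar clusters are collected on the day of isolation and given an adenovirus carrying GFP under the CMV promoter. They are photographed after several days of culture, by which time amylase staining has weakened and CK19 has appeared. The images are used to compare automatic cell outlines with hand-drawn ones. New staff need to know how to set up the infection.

Acinar cells quickly silence amylase at 37°C, so labels that depend on Amylase-Cre benefit from overnight delivery at 4°C. This vector uses CMV, which stays active as the cells become duct-like, so ordinary warm infection is appropriate.

1. Infect at 37°C with your usual dose and exposure, since GFP expression here does not require acinar identity.
2. Wash and replace the medium to remove leftover virus.
3. Continue warm culture and photograph once the cells are bright, because the software needs only clear outlines, whatever the cells' origin.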